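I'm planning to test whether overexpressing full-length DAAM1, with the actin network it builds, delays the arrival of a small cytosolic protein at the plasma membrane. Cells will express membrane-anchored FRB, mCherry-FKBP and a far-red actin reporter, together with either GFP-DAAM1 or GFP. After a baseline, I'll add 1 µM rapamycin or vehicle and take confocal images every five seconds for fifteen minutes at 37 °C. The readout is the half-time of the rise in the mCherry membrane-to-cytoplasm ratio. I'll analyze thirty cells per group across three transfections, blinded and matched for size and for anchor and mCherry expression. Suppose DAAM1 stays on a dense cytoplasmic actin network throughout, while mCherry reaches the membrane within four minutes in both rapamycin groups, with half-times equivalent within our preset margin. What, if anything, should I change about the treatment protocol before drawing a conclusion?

Rapamycin will bind endogenous FKBP12 as well as your reporter, and that complex will inhibit mTOR, so the drug could in principle alter the actin you are testing. However, recruitment finishes within four minutes, whereas disruption of mTORC2 generally takes hours. More directly, your network stays dense throughout, and you have vehicle cells for comparison. DAAM1 carries neither dimerization domain and remains on that network, so there is no sign that treatment drags it to the membrane and clears the obstacle.

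Endogenous FKBP12 loaded with drug can also occupy some of the FRB anchor, while abundant mCherry-FKBP can soak up the first rapamycin that enters. Both could affect the half-time, but matching anchor, reporter and cell size should make them similar between groups.

What matters more is how much of the measured time is spent travelling. Rapamycin has to mix, enter the cell and load FKBP before the reporter can be captured. A protein of about 40 kDa normally diffuses across several micrometres of cytoplasm in a second or so. If your half-times are tens of seconds or longer, I would expect drug entry and binding to account for most of that. The network could then slow diffusion twofold or more while adding only a frame or less, which could easily fall within your margin.

Changing the treatment is unlikely to help. Less rapamycin would make drug entry more limiting, and more is unlikely to make it faster than diffusion. A washout would achieve little because the complex is effectively irreversible over this period, and pretreatment would trigger recruitment before you began measuring it.

I would keep the treatment exactly as it is. You could conclude with reasonable confidence that DAAM1 overexpression and its network do not delay rapamycin-induced membrane recruitment of this reporter by more than your preset margin. Just keep the claim to recruitment, since a modest slowing of diffusion itself could go undetected.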